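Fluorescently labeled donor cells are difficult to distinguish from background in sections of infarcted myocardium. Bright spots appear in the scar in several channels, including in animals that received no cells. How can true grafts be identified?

Those spots are almost certainly autofluorescence, mostly from lipofuscin-like pigment in macrophages, red cells and dead myocytes. A true graft should show its label in the expected channel only, surround an intact nucleus and carry an independent donor marker.

1. Image an unstained section and your no-cell infarct controls at the same settings as treated hearts. Include an empty channel and reject anything that also glows there. Spectral unmixing helps if available.
2. Quench with 0.1% Sudan Black B in 70% ethanol for 10 to 20 minutes after immunostaining. It adds some far-red background and can strip lipophilic dyes, so test a spare section. Copper sulfate is an alternative.
3. If the label is GFP, use an antibody with a far-red secondary. Chromogenic detection avoids fluorescence altogether, but block peroxidase and distinguish DAB from brown hemosiderin.
4. Confirm identity with human nuclear antigen or Ku80 for human cells, or Y chromosome FISH for male cells in female hosts.
5. Costain for CD68 and take confocal stacks. This matters especially with DiI or PKH dyes, which pass from dead donor cells to macrophages.

A heart collected just after injection makes an excellent positive control. Score sections blind, and if microscopy stays ambiguous, use donor-specific qPCR, such as Alu or Sry. At future harvests, perfuse out the blood and avoid glutaraldehyde.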